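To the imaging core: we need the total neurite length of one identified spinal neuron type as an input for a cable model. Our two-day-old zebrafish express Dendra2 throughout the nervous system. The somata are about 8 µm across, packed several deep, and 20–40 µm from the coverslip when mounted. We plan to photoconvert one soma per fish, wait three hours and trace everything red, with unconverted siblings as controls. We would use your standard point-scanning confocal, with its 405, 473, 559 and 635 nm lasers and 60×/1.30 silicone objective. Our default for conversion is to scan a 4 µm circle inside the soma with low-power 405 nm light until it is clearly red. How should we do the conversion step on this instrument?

Because you will trace everything red, any other neuron converted could add to your length. Your depth is comfortable for this objective, and a 4 µm circle fits well within the soma, so the main question is what happens above and below it.

Conversion at 405 nm is a one-photon process, and the pinhole restricts only detection. Roughly the same number of photons crosses every plane. The wide cone dilutes them, but a soma directly above or below could still receive around a tenth of the target's average dose. Lowering the power and scanning longer leaves that ratio unchanged, and driving the target towards saturation worsens the contrast. Since you must follow very faint processes, a neighbour's thick neurite could look as bright as your cell's thin branch. Unconverted siblings would not reveal this.

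You therefore need conversion that falls off more steeply away from focus. Dendra2 also undergoes primed conversion, in which blue light creates a short-lived intermediate that red or near-infrared light then converts. Your 473 and 635 nm lines can drive this together. Below saturation, the rate depends on both intensities, which favours the focus. The intermediate lasts milliseconds, though, and strong blue light will broaden the converted region, so confinement needs confirming in your tissue.

The remaining issue is filling. With a diffusion coefficient of roughly 10–20 µm²/s, three hours spreads the protein about half a millimetre. That should suit a local arbor, but could leave the end of a long axon dim.

I would convert with simultaneous 473 and 635 nm light in your 4 µm circle, with 405 nm off. Start with weak blue and strong red light in short bouts, checking progress at 559 nm. Take a z-stack immediately afterwards and keep only fish with a single red soma. In the first few fish, also reimage a few hours after tracing, and lengthen the wait if the tips have filled further than growth would explain.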